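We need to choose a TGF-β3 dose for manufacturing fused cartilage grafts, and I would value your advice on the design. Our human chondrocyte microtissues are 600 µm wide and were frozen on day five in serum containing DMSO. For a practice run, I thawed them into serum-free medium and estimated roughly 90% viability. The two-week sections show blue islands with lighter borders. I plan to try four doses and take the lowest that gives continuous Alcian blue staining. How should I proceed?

A microtissue can be mostly alive while the whole surface through which it must fuse is dead. For evenly distributed cells, the fraction in an outer layer is 1 − (1 − t/R)³, where t is its thickness and R is the radius. Your spheres could lose their outer 10 µm and still be about 90% viable.

Your thaw could cause just that. It strips away protein along with DMSO, and the sudden drop in protein osmotic pressure is suspected of killing exposed cells. These seem to remain lodged in the matrix, creating glycosaminoglycan-poor borders that can outlast two weeks of culture. A dose series might then tell you how much growth factor compensates for injury, or show that no dose works.

Start again with new vials, clearing the DMSO under high protein before tapering the protein:

1. Warm all solutions and thaw at 37 °C.
2. Wash the contents of each 1 mL vial in 10 mL of medium with 90% serum and no DMSO.
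3. Allow five minutes in 50% serum.
4. Allow five minutes in 10% serum.
5. Wash and resuspend in serum-free chondrogenic medium.

If manufacturing rules exclude serum, human serum albumin at 2.25, 1.25 and 0.25 mg/mL is an option, but it supplies far less protein and needs its own validation. Keep your five-day microtissues, which fuse better than ten-day ones. Use 2% oxygen, because 20% can produce light borders too.

This advice has only a small in vitro basis, and the washes might help partly by changing how DMSO leaves. Confirm it at one dose, comparing tapered washes, your present thaw and unfrozen tissue from the same donor, at equal age and oxygen. Use confocal live/dead imaging with an ethanol-killed control, and do not rely on resazurin, which may fall despite good survival. After fourteen days, assess the borders and Alcian blue-positive area fraction. Once the thawed grafts resemble the unfrozen ones, run your four doses.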